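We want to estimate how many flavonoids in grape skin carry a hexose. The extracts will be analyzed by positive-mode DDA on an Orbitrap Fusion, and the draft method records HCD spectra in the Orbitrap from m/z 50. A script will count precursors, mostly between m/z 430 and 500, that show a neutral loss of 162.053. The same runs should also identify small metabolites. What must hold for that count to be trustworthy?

A singly charged precursor at P is counted only if its fragment at F = P − 162.053 is detected. For these precursors, F lies between about 270 and 340.

Recorded intensity is the amount of fragment formed multiplied by the fraction transmitted and detected. On a Fusion, that fraction can drop above roughly five times the first mass, L. Reliable counting therefore requires approximately

F ≤ 5L, or L ≥ F/5.

With L = 50, a workable Q Exactive setting, the boundary is near 250. Every required fragment exceeds it, so weak glycosides could go uncounted even though they fragmented correctly.

For F = 340, L should be at least about 68. The boundary is gradual, so begin at 85, which reaches about 425. Gather fragments below 85 in another injection from 50, restricted to precursors under about 250.

The factor of five is empirical, and labs disagree about the effect. Measure quercetin glucoside from 50, 70, 85 and 100 with energy and ion filling fixed. Take the lowest start that preserves the absolute signal at m/z 303, and confirm it with your heaviest glycoside standard before counting.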